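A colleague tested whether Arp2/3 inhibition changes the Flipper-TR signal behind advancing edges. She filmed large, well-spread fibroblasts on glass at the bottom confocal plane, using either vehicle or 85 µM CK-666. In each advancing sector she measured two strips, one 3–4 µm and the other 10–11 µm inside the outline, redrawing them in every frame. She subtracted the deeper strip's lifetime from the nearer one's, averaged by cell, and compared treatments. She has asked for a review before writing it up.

The analysis is sound. With basal images on glass, a reviewer should ask whether the two regions contain different proportions of attached and unattached membrane. Attached membrane has a lifetime roughly 0.25 ns shorter, and at the cell boundary the optical section also takes in unattached membrane as it bends upward. The resulting rise fades within 1–2 µm and survives actin arrest. Any score that includes it overstates the tension due to protrusion.

Her nearer strip begins 3 µm inside the outline and follows that outline in each frame. Both strips therefore lie on the adhered underside, clear of the boundary zone, and the offset they share cancels on subtraction. She needs no additional correction for it.

She can finish along the lines she started:

1. Apply the same definition of an advancing sector to both treatments, such as outward movement above 0.2 µm/min.
2. Mask bright intracellular structures, pool the photons within each strip, and keep the decay model and count threshold fixed.
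3. Calculate τ(3–4 µm) − τ(10–11 µm). Dividing by the 7 µm between the strip centres gives the mean inward decline in ns/µm.
4. Average over sectors and frames to obtain one value per cell, since repeated measurements of a cell are not independent.
5. Compare CK-666 with vehicle across independent experiments, giving the effect size and its confidence interval.
6. Present each strip's absolute lifetime alongside the difference, so that a general decrease remains visible.

Her strips span much of the distance over which protrusion raises lifetime. If branched actin drives the gradient, the inhibitor should lower lifetime and shrink the difference, and she can interpret such an outcome in the ordinary way. The write-up should describe it as a lifetime change consistent with reduced tension. The probe also responds to lipid composition, so values in force units would need a fibroblast calibration.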